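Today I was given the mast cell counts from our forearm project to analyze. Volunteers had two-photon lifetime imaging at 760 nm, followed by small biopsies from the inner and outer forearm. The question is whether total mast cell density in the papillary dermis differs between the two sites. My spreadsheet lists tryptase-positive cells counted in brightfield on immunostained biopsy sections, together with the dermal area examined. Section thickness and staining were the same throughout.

Could faint cells be missing from these totals? That would worry me if they came from the live scans, since long-lifetime mast cells in skin give only a little over a third of the signal of short-lifetime ones. But my numbers come from tryptase staining, and a cell's autofluorescence has no bearing on whether it was counted.

I can use the spreadsheet as it stands. I will divide each count by its area, subtract inner from outer density for each volunteer, and report the mean paired difference with its confidence interval.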